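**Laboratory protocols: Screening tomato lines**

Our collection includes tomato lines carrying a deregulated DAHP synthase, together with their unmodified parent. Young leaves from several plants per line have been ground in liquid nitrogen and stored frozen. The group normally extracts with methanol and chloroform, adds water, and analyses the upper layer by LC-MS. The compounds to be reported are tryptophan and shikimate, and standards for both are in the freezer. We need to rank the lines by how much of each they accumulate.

Use the normal water extraction. Plants with deregulated DAHP synthase can accumulate arogenate, which turns into phenylalanine under even mildly acidic conditions. Measuring phenylalanine or arogenate in them therefore requires pH 10 phase separation and alkaline resuspension. This screen reports only tryptophan and shikimate. That reaction neither produces nor consumes them, so buffering would offer no advantage.

1. Weigh 30–40 mg of powder without letting it thaw, and record the mass. Thawing allows enzymes to alter the pools.
2. Add 400 µL of 2:1 methanol:chloroform containing 25 µM norvaline, and leave the tube on ice for an hour. Norvaline tracks losses during handling.
3. Centrifuge at 20,000 × g for 5 minutes at 4 °C to remove debris.
4. For every 175 µL of supernatant, add 75 µL of chloroform and 135 µL of cold water. This separates polar compounds from lipids and chlorophyll.
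5. Vortex for 5 minutes and centrifuge as before to obtain a clean boundary.
6. Freeze-dry up to 250 µL of the upper layer, noting the volume so that you can calculate back to the tissue.
7. Dissolve the residue in 100 µL of 80% methanol. Neither target needs added NaOH.
8. Run the samples on a zwitterionic HILIC column, which retains polar compounds, using an acetonitrile/water gradient with 5 mM ammonium acetate and 0.2% acetic acid.
9. Match each peak to its standard by mass and retention time. Give each compound its own calibration curve, because their responses differ.
10. Correct for aliquots and norvaline recovery, counting each loss only once, and divide by fresh weight. Rank the lines by their means, and show the variation among plants so that readers can judge close rankings.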